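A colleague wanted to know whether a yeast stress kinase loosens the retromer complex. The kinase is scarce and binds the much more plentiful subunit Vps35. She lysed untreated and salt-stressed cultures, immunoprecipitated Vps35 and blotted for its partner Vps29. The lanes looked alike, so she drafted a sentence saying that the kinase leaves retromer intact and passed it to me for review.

That sentence could dismiss a real effect. Her beads sampled all the retromer in the cell, and complexes with no kinase attached would drown out even a drastic change in the few that carry it.

She should immunoprecipitate the kinase from both cultures and blot for all three proteins, with an IgG control for background. If stress lowers Vps29/Vps35 while Vps35/kinase holds steady, the kinase-bound complexes differ in composition. If both subunits drop in proportion, the kinase is just holding less retromer. For now, she can claim only that bulk retromer looks unchanged.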